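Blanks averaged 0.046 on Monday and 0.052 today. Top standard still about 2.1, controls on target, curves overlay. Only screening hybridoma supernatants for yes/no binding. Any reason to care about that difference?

No, carry on screening. A difference of 0.006 is ordinary day-to-day variation, and both blanks are about what you would expect from the plate and substrate alone. It amounts to roughly 0.3% of your top signal, and with the controls on target and the curves overlaying, there is nothing to fix or repeat.

For yes/no calls, what matters more is how you separate real binders from background:

- Set the cutoff from each plate's own negative wells, which takes care of small shifts like this. Spent medium from an irrelevant hybridoma is the best negative, though complete culture medium will do.
- A reasonable starting cutoff is about three times the negative mean, or roughly 0.15 to 0.2 if your negatives read close to your blanks. The mean plus three standard deviations can be too permissive when replicates are very tight.
- Keep borderline wells and retest them after another two or three days of growth, since a weak signal may just mean that there are few cells in the well.
- Confirm hits on both antigen-coated wells and blocked wells without antigen, to remove antibodies that stick to the plastic or blocker. If you immunized with a conjugate or tagged protein, check against the carrier or an unrelated protein with the same tag too.

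I would only look into the blanks if they climbed steadily over several runs, reached around 0.1 or more, or became patchy enough to change your calls. In that case, check the washing first, then try fresh substrate and freshly diluted conjugate.

Your time is better spent expanding, freezing and subcloning the positives promptly, because nonproducing cells can overgrow a good clone.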